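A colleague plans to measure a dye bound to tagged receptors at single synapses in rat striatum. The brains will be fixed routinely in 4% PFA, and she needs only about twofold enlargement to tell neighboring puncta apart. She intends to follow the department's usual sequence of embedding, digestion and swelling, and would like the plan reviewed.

First try one spare section undigested. Lightly anchored mouse brain doubles without visible cracks in the following gel, so digestion may be needless, though rat needs checking and labs' results differ.

After an hour in 0.033 mg/ml acryloyl-X, soak it for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and APS and TEMED at 2 mg/ml each. Allow an hour at 37°C, then three one-hour water washes.

Compare landmarks before and after. If the section is uncracked, evenly doubled and measurably bright, adopt the whole recipe and drop digestion.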